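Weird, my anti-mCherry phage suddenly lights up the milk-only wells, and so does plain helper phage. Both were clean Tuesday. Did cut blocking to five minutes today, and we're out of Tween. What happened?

Your phage are almost certainly sticking to the plate because of the short block and missing Tween. Five minutes can leave plastic exposed, and detergent-free washes remove loosely stuck phage poorly. Helper phage displays no binder, so its signal points to the assay conditions, and your anti-mCherry clone is probably fine.

Repeat it on a fresh plate:

- Block for an hour at room temperature, or overnight at 4 °C, with 300 µL per well of 2 to 3% milk in PBS.
- Dilute the phage and anti-M13 antibody in blocker, giving the phage 30 minutes in it before loading.
- Borrow some Tween 20, since 0.5 mL makes a litre of 0.05% wash buffer. Wash five or six times after both the phage and the antibody.

If there's no Tween nearby, 0.05% Triton X-100 is a reasonable substitute. Failing that, use the full block and about ten PBS washes with short soaks.

Include helper phage again, plus a well with no phage, and keep the phage input the same as Tuesday's. Should the background persist, colour without phage means the antibody is sticking or a reagent is contaminated, so make fresh antibody dilution and buffers and check the substrate. If only phage wells light up, make fresh milk and try tenfold less phage.

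Don't use today's mCherry readings either, as they contain the same background.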